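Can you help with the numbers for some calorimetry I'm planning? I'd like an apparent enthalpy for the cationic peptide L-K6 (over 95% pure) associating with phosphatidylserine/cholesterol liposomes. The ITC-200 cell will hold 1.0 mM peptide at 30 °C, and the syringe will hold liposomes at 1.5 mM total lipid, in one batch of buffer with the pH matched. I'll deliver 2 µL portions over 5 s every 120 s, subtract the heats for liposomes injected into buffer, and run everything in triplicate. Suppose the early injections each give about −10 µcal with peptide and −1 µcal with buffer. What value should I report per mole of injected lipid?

Each 2 µL injection of 1.5 mM liposomes delivers 3.0 nmol of total lipid. Subtracting the buffer control leaves −9 µcal per injection. The cell holds about 200 µL, or 200 nmol of peptide, so peptide is in roughly 67-fold excess over each portion of lipid. The early injections should therefore meet nearly constant peptide concentrations and give similar heats.

The liposome-into-buffer control captures lipid dilution and the mechanical heat of injection, but it omits dilution of the peptide. Each injection dilutes the cell contents by only about 1%. To account for the whole 9 µcal, the peptide's molar enthalpy would have to change by about 45 cal/mol over that tiny step, equivalent to roughly 4.5 kcal/mol for an e-fold dilution. That would require something like strongly concentration-dependent self-association, which is unlikely for a short, highly charged, lysine-rich peptide. Ordinary dilution should contribute a few tenths of a microcalorie as a rough estimate, or a few percent of the signal. A buffer-into-peptide run would confirm this easily.

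Residual acid in the peptide could produce a larger mixing heat if it shifted the pH, but using one buffer batch and matching the final solutions' pH addresses that. Any proton exchange or membrane rearrangement accompanying association properly belongs in an apparent enthalpy.

The value to report is −9 µcal divided by 3.0 nmol, which is about −3.0 kcal/mol, or −12.6 kJ/mol, of total injected lipid at 30 °C. Use the early injections, omitting the first if it is reduced by diffusion from the syringe tip, and state the buffer and lipid composition. This normalisation includes cholesterol and both leaflets, so it needs no assumption about lipid accessibility and should be labelled as an apparent enthalpy per total lipid.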